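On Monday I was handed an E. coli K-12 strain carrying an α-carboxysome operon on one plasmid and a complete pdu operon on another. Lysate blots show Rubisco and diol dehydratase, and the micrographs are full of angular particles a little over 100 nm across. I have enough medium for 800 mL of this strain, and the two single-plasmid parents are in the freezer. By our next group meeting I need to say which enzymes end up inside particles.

One preparation would be quicker, but similar size doesn't mean these particles will purify together. Either standard procedure can miss the other population entirely. The reason is unknown, so I can't trust a blended protocol. I'll split the culture before lysis, run both unchanged, and assay both enzymes in both products.

For carboxysomes, I'll wash half the cells in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃). I'll resuspend in TEMB with 10% CelLytic B and protease inhibitors, then sonicate twelve times, 30 seconds on and 30 off. After clarifying (12,000 × g, 10 minutes), I'll pellet at 47,000 × g, trying 30 minutes. That pellet, resuspended in TEMB, goes through 10–50% sucrose (105,000 × g, 30 minutes). Immunoblots should locate particles near 40%.

For Pdu compartments, I'll wash the other 400 mL of cells twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Lysis takes 25 mL of a 2:3 mixture of that buffer and B-PER II, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors, shaken gently for 50 minutes at room temperature. I'll clarify (12,000 × g, 10 minutes), pellet (20,000 × g, 20 minutes) and wash with the buffer-detergent mixture. Then I'll resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol, clearing with three one-minute spins at 12,000 × g.

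Both products also get electron microscopy and blots for both shell families. I expect mixed shells, largely separate cargo and possibly lower activities, with dehydratase perhaps halved. If an enzyme is missing, I'll search the lysate and discards.

The evidence comes from Salmonella alone, so both parents go through both procedures to measure selectivity and carry-over. Finally, I'll image intact cells in two colours, since selective purification can't exclude particles holding both cargoes.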